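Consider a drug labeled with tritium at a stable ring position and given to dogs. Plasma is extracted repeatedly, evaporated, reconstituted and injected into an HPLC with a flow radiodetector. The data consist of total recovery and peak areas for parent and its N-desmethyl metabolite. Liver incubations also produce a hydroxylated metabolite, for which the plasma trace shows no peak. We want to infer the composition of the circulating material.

Let plasma contain molar amounts H of hydroxylated metabolite and D of desmethyl metabolite. Suppose preparation converts a fraction f of the first into the second, as formaldehyde loss from an N-hydroxymethyl group would. The detector then sees:

H(observed) = (1 − f)H

D(observed) = D + fH

These sum to H + D for every f, so recovery contains no information about conversion. A missing peak fits either H near zero or f near one. Any instrument examining that extract faces the same ambiguity.

To separate the cases, we must reduce f. Therefore, thaw reserved plasma spanning the profile, precipitate once in the cold, and run high-resolution LC-MS promptly without evaporating. Compare it with the full preparation, normalizing to parent and confirming the +15.995 and −14.016 Da species by retention and fragmentation.

A hydroxylated peak unique to fresh plasma establishes that H exceeds zero and makes D(observed) a possible sum. Finding H itself requires calibration and stability control, because ionization responses differ. There is too little evidence to assume a typical f, so test spiked blank plasma under both procedures.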